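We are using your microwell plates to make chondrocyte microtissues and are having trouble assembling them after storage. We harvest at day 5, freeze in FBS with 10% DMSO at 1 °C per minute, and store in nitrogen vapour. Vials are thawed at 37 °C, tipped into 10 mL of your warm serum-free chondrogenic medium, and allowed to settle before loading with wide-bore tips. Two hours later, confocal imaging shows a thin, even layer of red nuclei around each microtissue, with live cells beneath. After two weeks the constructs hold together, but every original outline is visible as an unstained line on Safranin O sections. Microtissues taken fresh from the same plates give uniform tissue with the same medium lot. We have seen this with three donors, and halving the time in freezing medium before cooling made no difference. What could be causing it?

The likeliest cause is tipping straight into serum-free medium, which removes DMSO and protein at once. Surface cells die, possibly from the sudden fall in oncotic pressure (the osmotic pull of proteins), and stay trapped at the joins as lasting, matrix-poor seams.

Instead, remove the DMSO first. Wash each 1 mL vial in 10 mL of warm medium containing 90% FBS, give five minutes each in 50% and 10% FBS, then wash and assemble serum-free. Albumin can replace serum, but validate it first. Recovery in microwells for 24 to 48 hours lets you rinse off loose debris, but may not clear trapped cells.

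To confirm, split one vial between your current method and stepwise washes with and without serum, then image at two hours and check the joins at two weeks. If swelling injury persists, try 0.1 to 0.2 M sucrose in the first wash.

If all rims look alike, suspect freezing injury and try seeding ice at about −7 °C. If a batch already has dead rims, thaw another where possible. Otherwise, brief, dilute collagenase treatment may loosen the dead layer, but test a few microtissues first.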